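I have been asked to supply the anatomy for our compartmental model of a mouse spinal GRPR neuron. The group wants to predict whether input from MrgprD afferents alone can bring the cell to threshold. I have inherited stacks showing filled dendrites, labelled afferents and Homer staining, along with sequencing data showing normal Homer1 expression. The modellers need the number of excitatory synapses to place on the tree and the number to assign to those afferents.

Ordinarily I would count Homer puncta inside the fill, but on GRPR cells that leaves out many synapses whose staining is barely visible. The sequencing gives me no comfort, and neither would bright puncta next door, since both coexist with this failure. I would be handing over a cell with too few synapses, and the model might call the afferents ineffective simply because I missed their contacts. I have no established correction factor, and their percentage could be wrong in either direction.

So I need new tissue. I will co-inject Cre-dependent PSD95-tagRFP and GFP vectors, give tamoxifen on day four or five for our CreERT2 line, and perfuse around day 18. Labelling must be sparse enough to reconstruct whole, doubly labelled cells. I will mark every red punctum in spines and shafts before revealing the afferents in far-red and scoring contacts.

The tag could miss synapses or alter their number. I will check for glutamatergic partners, compare spine density with fill-only cells, and ask the modellers to test a range around my counts.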